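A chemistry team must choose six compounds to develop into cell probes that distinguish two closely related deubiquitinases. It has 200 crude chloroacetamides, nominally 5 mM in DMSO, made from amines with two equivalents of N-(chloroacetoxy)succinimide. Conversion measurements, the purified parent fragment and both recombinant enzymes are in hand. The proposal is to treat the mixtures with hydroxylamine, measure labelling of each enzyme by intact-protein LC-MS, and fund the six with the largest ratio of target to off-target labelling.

The choice depends on what each percentage measures. With unmodified intensity U and single-adduct intensity A, a singly labelled sample gives

labelling = 100 × A / (U + A).

Suppose an additive leaves only a fraction s of the protein signal. Both intensities shrink and s cancels, so the percentage gives no warning. As the peaks approach noise, it becomes meaningless, and an undetected off-target adduct can masquerade as selectivity. Absolute signal must therefore be checked first.

Hydroxylamine can be such an additive, affecting one enzyme while sparing its close relative. Neither the mechanism nor a safe concentration is established, so each needs testing.

Omitting it has a cost. At nominal fragment concentration C, with E equivalents of ester and fractional conversion f, the reaction supplies CE and consumes at least Cf. Hence

residual ester ≤ C × (E − f).

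For C = 50 µM and E = 2, the ceiling is 50–100 µM. Only a blank reveals how much acylation this causes. The procedure follows from these two risks.

1. Expose each enzyme to DMSO, hydroxylamine alone, and amine-free reactions with and without quenching. Use screening conditions: 0.5–1 µM protein, 25 mM HEPES pH 7.5 and 50 mM NaCl, for 24 hours at 4 °C.
2. Where absolute signal holds, quench library aliquots immediately before use at the tested concentration.
3. Where it falls, omit the quench if the unquenched blank remains mostly unmodified. Heavy additions of 76 Da call for less ester or purification.
4. Screen at 50 µM alongside DMSO, reagent-only and parent controls. Retain single adducts exceeding the parent's, and eliminate multiple labellers.
5. Rank within each enzyme and quench condition. A ratio across conditions confounds preference with treatment.
6. Purify the leaders, retest both enzymes under identical conditions, and assess selectivity by competitive profiling in lysate.

Those final measurements should decide which six are funded.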